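A stock that has served laboratories for decades may carry genetic changes unrelated to its job, and their effects are easily taken for experimental results.

The wheat line 1AL6 is used to map DNA markers because it lacks the end of one chromosome arm. Some markers from that end are nevertheless present, possibly having moved to another chromosome. Anyone who trusts this line alone assigns them to the wrong region, an error exposed by comparing independent lines.

The human cell line HepG2 has the opposite surprise, lacking something presumed present. It makes almost no RNA for the chromatin enzyme NSD1. Suppressing the gene probably changes little, inviting the false conclusion that other enzymes cover for it. In both cases, the stock was trusted for a property nobody had checked.

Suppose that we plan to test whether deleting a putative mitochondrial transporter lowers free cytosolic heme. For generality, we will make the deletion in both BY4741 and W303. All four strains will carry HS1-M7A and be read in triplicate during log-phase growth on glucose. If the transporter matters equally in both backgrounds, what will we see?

The plan presumes that both parents start at the textbook level. However, BY4741 is an anomalous standard, like 1AL6: its S288C ancestry gives it a partly disabled HAP1. As a matter of yeast physiology, this raises free heme. The deletion should therefore lower the reading in BY4741, while W303, like HepG2, will usually have almost no signal to lose. We might wrongly propose that W303 has a backup transporter.

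M7A's accustomed 20–50% occupancy belongs to HAP1-defective cells. With functional Hap1, W303 keeps much less heme free without being heme-deficient, so it need not be discarded as a faulty line. It needs a different sensor. Keep M7A for BY4741 and plan on HS1 for W303, where limited data put it near 70% occupancy. Calibrate in every strain, read both sensors once in the parents to confirm the choice, and compare each deletion only with its own parent carrying the same sensor.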